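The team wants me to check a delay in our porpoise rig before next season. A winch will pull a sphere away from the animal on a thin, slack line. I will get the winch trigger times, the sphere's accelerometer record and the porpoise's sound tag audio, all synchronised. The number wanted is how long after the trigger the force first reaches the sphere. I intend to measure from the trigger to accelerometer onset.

An accelerometer on a slack-tethered sphere can respond about 100 ms before the echo range turns from closing to opening. That matters when timing an animal's reaction, because its first cue may come after the sensor's first signal. My question, though, is when force arrives at the sphere, which is exactly what the accelerometer registers. What the porpoise hears does not enter into it. I will subtract the trigger time from accelerometer onset for each pull and report the typical delay and its spread.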